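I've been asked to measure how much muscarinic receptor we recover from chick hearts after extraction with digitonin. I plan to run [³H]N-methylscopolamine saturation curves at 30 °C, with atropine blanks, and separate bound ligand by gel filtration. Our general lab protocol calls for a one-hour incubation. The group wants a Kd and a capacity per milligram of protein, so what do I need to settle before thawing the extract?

I need to know whether one hour gives a settled reading. Binding to a solubilized muscarinic receptor can peak within minutes and then fall for hours to a steady level. Near the peak it looks finished, but reads too high. Waiting five dissociation half-lives wouldn't protect me, because that rule assumes one-step binding, and an overshoot can coexist with single-exponential dissociation.

I don't know whether chick extract does this, so I'll check. With radioligand near its expected Kd, I'll measure total and blank tubes at 30 °C after 20 minutes and 1, 3, 9, 15, and 21 hours, and plot the difference.

- If specific binding rises and holds, I'll take the earliest stable time.
- If it peaks and then settles, I'll read on the late plateau.
- If it is still climbing, I'll extend the incubation.
- If it never stops falling, I'll suspect inactivation and repeat at a lower temperature.

Should extract be too scarce for this, I'll keep the usual hour and report Kd and capacity as apparent one-hour values. Otherwise, the first aliquot goes to the time course.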